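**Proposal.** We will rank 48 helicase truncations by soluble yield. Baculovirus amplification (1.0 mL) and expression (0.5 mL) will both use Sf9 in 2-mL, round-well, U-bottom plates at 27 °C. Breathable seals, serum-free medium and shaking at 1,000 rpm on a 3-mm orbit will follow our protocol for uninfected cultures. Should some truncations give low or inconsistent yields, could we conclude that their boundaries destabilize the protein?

**Review.** The inference assumes that conditions established on the starting material remain adequate after the experiment has altered it. For a suspension, this is unsafe whenever the particles enlarge, because a quarter more diameter means roughly 1.6 times the settling velocity.

Infection enlarges Sf9 in just this way, so good growth and matching wells before infection offer little assurance. At the proposed speed, the swollen cells can sediment at both stages. Wells would first produce uneven amounts of virus, and then express unevenly from it. A stable truncation could thus be rejected for exactly the pattern that the proposal attributes to poor folding. As written, the conclusion would not follow.

Please specify 1,200 rpm throughout, including amplification. This is the empirical requirement for insect cells in these plates on a 3-mm orbit. Although 1,000 sounds close, it provides only about 70% of the acceleration, 1.7 g against 2.4 g. Since the setting rests on one laboratory's work, verify it on swollen cells at both volumes: counts from the upper liquid should not rise after resuspension. Include flask controls for titer and yield, and add a fluorescent infection marker so that poorly infected wells can be identified before their truncations are scored.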